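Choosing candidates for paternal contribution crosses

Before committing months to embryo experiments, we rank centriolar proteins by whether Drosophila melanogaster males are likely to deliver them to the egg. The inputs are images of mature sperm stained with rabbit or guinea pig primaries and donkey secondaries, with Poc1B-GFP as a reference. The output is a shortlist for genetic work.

The natural first move is to shortlist everything overlapping Poc1B-GFP. However, most donkey and goat IgG secondaries bind there independently, so absent proteins would qualify.

1. Restain using VHH or chicken IgY secondaries, which appear to avoid this binding, although few have been examined.
2. Demand a dark nuclear base in identically processed, secondary-only mature sperm, because spermatocytes can conceal the problem.
3. Compare each primary with matched nonimmune IgG, which reveals nonspecific sticking.
4. Rank only the surviving candidates, and confirm them by fluorescent tagging before investing in crosses.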